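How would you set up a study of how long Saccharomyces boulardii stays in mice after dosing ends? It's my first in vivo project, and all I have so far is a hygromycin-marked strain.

I'd dose for a week, follow shedding in feces, then check the gut itself. Sample densely at first, because conventional mice usually clear it within a few days.

1. Get animal approval and gavage training, and confirm that the marker is stable without selection, ideally integrated.

2. Use about eight dosed mice across four cages, both sexes, plus an undosed cage. Plate baseline feces to check for background growth.

3. Gavage 1e8 CFU of washed overnight culture in 100 to 200 µL PBS daily, back-plating each dose.

4. Collect fresh pellets at 6, 12 and 24 hours after the last dose, then on days 2, 3, 4, 5, 7, 10 and 14. Change cages after the last dose and daily at first, since eating feces prolongs shedding.

5. Weigh pellets, homogenize in 1 mL PBS and plate 100 µL of neat and diluted samples on YPD with 200 µg/mL hygromycin, plus chloramphenicol against bacteria. Count after two to three days at 30 °C.

6. Report CFU per gram with your detection limit, about 500 for a 20 mg pellet. Define the end of detectable shedding as two consecutive negatives.

7. Keep all mice to day 14, then euthanize them after the final pellet and plate weighed contents of the upper small intestine, ileum, cecum and colon separately. This yeast may well be gone, but negative pellets alone can't show that.

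Practice first on feces spiked with known counts. Add an antibiotic-treated group if you want to model use alongside antibiotics, where it generally lasts longer.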